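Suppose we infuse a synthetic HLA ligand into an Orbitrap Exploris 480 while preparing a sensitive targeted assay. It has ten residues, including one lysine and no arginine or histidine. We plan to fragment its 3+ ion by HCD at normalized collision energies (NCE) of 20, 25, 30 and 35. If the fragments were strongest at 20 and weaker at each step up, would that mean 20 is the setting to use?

Fragment signal rises as collision energy breaks the precursor, then falls as the fragments themselves break. A steadily falling series therefore shows only the far slope, and the peak may lie below 20. Here three charges exceed one basic residue. Such precursors have lower optima as a group, sometimes in the mid-teens, even when five good fragments are required. That gives a direction but no number, so the search must extend downward. Sweep NCE from 4 to 42 for each charge state, and use the energy that maximizes the fifth most intense fragment.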